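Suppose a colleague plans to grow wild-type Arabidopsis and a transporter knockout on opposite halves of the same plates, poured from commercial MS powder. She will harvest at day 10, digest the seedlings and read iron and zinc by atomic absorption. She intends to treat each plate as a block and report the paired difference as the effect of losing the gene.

Check the powder's full formulation for citrate, including ferric citrate, before pouring. One premix reportedly contains 50 µM. Citrate lowers iron in 10-day Arabidopsis seedlings and can expose a mutant's zinc deficit that is otherwise unclear at that age, so even sharing a plate does not cancel it.

If there is none, her powder is fine. If it is listed or the recipe is withheld, a workable test is to run the premix beside MS made from individual salts with 0, 50 and 100 µM citrate. She should keep the premix if knockout-to-wild-type ratios agree throughout, and report a conditional phenotype if they move with citrate.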